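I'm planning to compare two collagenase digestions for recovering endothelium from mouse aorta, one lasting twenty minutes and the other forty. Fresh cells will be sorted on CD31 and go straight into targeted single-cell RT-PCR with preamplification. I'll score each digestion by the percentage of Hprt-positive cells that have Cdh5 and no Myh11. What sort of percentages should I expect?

Your score depends on something being entirely undetectable by a very sensitive method. Whenever a definition is that absolute, any real subgroup with a little of the banned property gets counted among the impostors. Plant genome analysts meet this when they reject short regulatory reading frames for ever appearing fused to the neighbouring coding sequence: real regulators sometimes do, so what helps is the fraction fused.

Your subgroup may be the whole target. Freshly isolated aortic endothelial cells can all carry Myh11, far below smooth muscle levels. The observation has a narrow base, and nobody knows whether the cells make the RNA or pick it up. Still, be prepared for scores near zero from both digestions, even if both work well, which would hide any difference between them.

Score by how strong Myh11 is relative to real muscle. Run some smooth muscle cells from each digest and plot their Myh11 Cts beside your candidates'. If there is a clean gap at the midpoint of the medians, cut there, counting Cdh5-positive cells that amplify later or not at all. Verify them with endothelial Gpr116 and Eltd1 and muscle Lgr6 and Mrgprf, treating strong expression of both pairs as a likely doublet. Then move the cutoff one or two cycles each way, and prefer a digestion only if its advantage holds.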